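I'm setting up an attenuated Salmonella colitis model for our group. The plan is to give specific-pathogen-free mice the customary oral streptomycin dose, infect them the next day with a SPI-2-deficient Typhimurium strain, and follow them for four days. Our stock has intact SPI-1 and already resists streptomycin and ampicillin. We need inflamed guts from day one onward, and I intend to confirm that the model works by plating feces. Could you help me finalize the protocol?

Change the pretreatment to ampicillin. After streptomycin, a SPI-2 mutant can fill the gut while barely inflaming it, even with SPI-1 intact, so your plates could look perfect in mice with hardly any colitis. Ampicillin gives roughly 100 times more fecal lipocalin-2 on day one, along with stronger cecal pathology and steadier colonization through day four. The early difference requires the resident microbiota, and it most likely reflects the kinds of commensals left behind more than their number.

Gavage each mouse once with 20 mg ampicillin sodium salt in 50 µL sterile water. After 24 hours, collect baseline feces and gavage 5 × 10^7 CFU of your resistant stock. On day one, assay lipocalin-2 as well as plating. Look for about 10^9 CFU/g and a rise from low baseline lipocalin-2 to around 10,000 ng/g, taking 200 ng/g as the threshold for inflammation.

Your facility's microbiota may widen or shrink the gap. I would change my mind about streptomycin if it consistently put your mice well above that threshold on the days you need. Short of that result, build the model on ampicillin.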